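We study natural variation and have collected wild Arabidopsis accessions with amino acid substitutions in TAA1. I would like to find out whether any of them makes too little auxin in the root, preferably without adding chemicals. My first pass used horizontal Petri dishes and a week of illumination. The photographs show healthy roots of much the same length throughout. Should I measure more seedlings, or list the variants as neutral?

Change how you grow them before doing either. Your setup leaves even the known TAA1 mutant wei8 with roughly normal root length, so extra seedlings may add little.

Put Col-0 and wei8 in a row with the accessions on every replicate plate, using MS with 1% sucrose and about 1% agar. After three days at 4°C and two hours of light, set the plates on edge at 22°C. Give three days of darkness followed by four of uninterrupted light, keeping them vertical throughout.

From photographs, calculate the vertical growth index as the tip's depth below the root base divided by root length. A straight descent scores one. Then examine propidium iodide-stained meristems for size and degeneration.

Read the controls first. Unless wei8 wanders and degenerates while Col-0 stays orderly, negatives are uninformative, and you should retune orientation and lighting. The response is known mainly from wei8, so other alleles may differ.

Accessions also vary in root slanting, auxin transport and signaling. Follow up candidates with auxin measurements and complementation before blaming TAA1.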